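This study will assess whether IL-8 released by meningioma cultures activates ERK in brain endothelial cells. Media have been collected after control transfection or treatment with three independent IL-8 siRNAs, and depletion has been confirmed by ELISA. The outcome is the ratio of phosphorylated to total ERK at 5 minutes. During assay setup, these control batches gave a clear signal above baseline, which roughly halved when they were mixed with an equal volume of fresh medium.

Media will be compared undiluted. Prior dilution is needed when medium is potent enough to saturate the response and conceal a knockdown. Here, halving the medium roughly halves the signal, so the assay already responds to changes in dose, and dilution would only sacrifice signal. Each siRNA will be compared with its matched control across independent preparations, and differences will be reported with confidence intervals. A consistent reduction, reversed by restoring IL-8 to the control concentration, will be interpreted as a contribution under these culture conditions.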